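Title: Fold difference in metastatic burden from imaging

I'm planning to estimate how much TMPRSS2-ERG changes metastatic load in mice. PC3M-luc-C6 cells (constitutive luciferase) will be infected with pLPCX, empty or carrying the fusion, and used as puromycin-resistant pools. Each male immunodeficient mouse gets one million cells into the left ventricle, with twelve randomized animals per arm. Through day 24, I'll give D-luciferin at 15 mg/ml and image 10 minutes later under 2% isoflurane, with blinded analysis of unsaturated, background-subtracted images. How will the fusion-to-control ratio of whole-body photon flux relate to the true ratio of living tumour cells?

Photon flux reflects living cell number, light output per cell and the fraction of light that escapes the mouse. Anything shared by both arms cancels, so only systematic differences matter.

ERG is a transcription factor, so it could alter reporter expression, and infection or selection could favour brighter cells. To mimic a twofold burden difference, though, output per cell would have to double. Your reporter is constitutive, the parent line is clonal, and both arms undergo the same selection as pools, which averages out integration effects. A shift that large is unlikely, and imaging a dilution series of each pool before injection would readily reveal it.

The fusion could also change where tumours settle, and deep lesions look dimmer than superficial ones. This would require a substantial redistribution of the total burden. Both arms receive the same arterial seeding, so I would expect a modest effect, although your images will show whether the dominant sites differ.

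The flux ratio should therefore approximate the true ratio of living tumour cells, with no predictable bias in either direction. Dose luciferin by body weight, keep the imaging views consistent, and report the result as an estimate of relative metastatic burden.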